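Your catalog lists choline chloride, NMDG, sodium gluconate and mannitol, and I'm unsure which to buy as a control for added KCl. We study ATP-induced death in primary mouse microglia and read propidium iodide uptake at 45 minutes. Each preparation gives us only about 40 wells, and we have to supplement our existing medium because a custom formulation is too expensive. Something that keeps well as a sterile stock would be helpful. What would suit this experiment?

Of those four, I'd buy choline chloride. At the same molarity as your added KCl, it matches the extra chloride, ionic strength and osmolarity. I'd also run ordinary NaCl, because choline can activate alpha7 nicotinic receptors on microglia and could have its own effect.

Mannitol is useful for testing osmolarity alone, at roughly twice the KCl concentration. NMDG is a fallback if choline proves active, but needs titrating with HCl. Skip gluconate, which binds calcium and can alter P2X7 responses.

Make 1 M stocks, filter sterilize, and freeze the choline in aliquots. Its powder is very hygroscopic, so weigh it quickly and store it desiccated. Adding 5 µL per 100 µL final volume gives 50 mM and nearly 100 mOsm/kg extra, so match doses and volumes across salts. Add them 15 to 30 minutes before pH-neutralized ATP and leave them in.

Run no added salt, KCl, choline chloride and NaCl, each with and without ATP, in quadruplicate. That takes 32 wells, leaving eight for detergent-treated maximum PI controls and spares. Protection by KCl alone, repeated across at least three preparations, would support a potassium-specific effect.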